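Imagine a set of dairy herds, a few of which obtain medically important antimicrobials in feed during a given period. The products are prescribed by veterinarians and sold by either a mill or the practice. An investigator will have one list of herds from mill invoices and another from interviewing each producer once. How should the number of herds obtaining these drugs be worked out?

Mill sales generate the invoice list, M. Direct veterinary sales cannot enter it. The interview list, I, can lack those same buyers, for unknown reasons. Thus M = I doesn't imply completeness.

Collect every practice's prescriptions and premix sales, and match them herd by herd to form V, the herds with confirmed purchases. Count M ∪ I ∪ V, meaning every herd on any list.

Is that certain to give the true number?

No. It finds buyers the other sources miss, but missing practice records can still hide some. Use the combined count, and report a minimum if those records are lacking.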